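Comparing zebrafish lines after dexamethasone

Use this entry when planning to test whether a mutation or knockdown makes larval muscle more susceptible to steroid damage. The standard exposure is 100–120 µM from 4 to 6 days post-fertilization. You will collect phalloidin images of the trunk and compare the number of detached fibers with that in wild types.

Finish the exposure with a heat challenge. The drug alone turns on atrophy genes but leaves fibers looking normal, so immediate fixation can yield nothing to score. Heating gives mild detachment in treated wild types and more in sirt1 mutants and ubl5 morphants.

1. Prepare drug and vehicle dishes of every line for both temperatures, so heat damage can be recognized.
2. Do not prewarm. Prior warming lessens detachment after short courses combined with etomoxir and chloroquine.
3. End with 1 hour awake at 39 °C, leaving controls at 28.5 °C. Look for comparable swimming, because movement may matter.
4. Fix at once, stain, and score recoil from somite boundaries blind, so expectations cannot sway small counts.
5. Reduce the time if vehicle wild types are injured. If nothing detaches, confirm drug action through fbxo32 and trim63a in unheated siblings.

Omit heat for spontaneous damage, expression or aggregates, which it would confound, and when resting detachment already separates the lines. Otherwise, use this workable, though not proven superior, procedure and report susceptibility under heat challenge.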